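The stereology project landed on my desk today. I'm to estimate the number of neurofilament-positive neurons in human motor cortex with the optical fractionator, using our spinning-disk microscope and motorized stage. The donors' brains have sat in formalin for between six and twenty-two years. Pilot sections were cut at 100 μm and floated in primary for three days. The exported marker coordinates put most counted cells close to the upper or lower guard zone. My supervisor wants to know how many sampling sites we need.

Those markers leave the center of the disector almost empty. The fractionator assumes that I can recognize every target cell at the depths sampled, so adding sites would only give me a more precise undercount. After years in formalin, one incubation may label just the outside, perhaps because antibody gets used up or crawls through the cross-links. I have to sort out staining first.

The change that counts is three successive 72-hour rounds of primary, each mixed fresh. I can stay at an ordinary 1:200 and do without retrieval or clearing. It will take roughly eleven days.

On day 0, I'll put sections in PBS beneath the hood's UV lamp for 18–24 hours, so dim somata aren't lost in autofluorescence. On day 1, they get 30 minutes of 0.3% Triton X-100, then two hours with 2% horse serum included. Primary goes on in that blocker, shaking at 4 °C. On days 4 and 7, I'll draw it off and add a new batch. On day 10, I'll wash, give two separate two-hour baths of fresh secondary at room temperature, wash again and mount.

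I can't assume this works for our antibody. Experience with it is mostly descriptive and from thinner sections, and more concentrated primary or nine unbroken days might do equally well. So I'll stop neighboring sections after one and two rounds, include the twenty-two-year brain, and carry primary-free controls. With exposure and laser power fixed, I'll graph signal minus background along z. A sagging middle would point to poor access, and a one-way fade to light loss.

I'll use the fewest rounds that give uniform labeling and convincing pyramidal cells, or try another neurofilament antibody if three won't. Then I can repeat the pilot count and calculate the number of sites.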